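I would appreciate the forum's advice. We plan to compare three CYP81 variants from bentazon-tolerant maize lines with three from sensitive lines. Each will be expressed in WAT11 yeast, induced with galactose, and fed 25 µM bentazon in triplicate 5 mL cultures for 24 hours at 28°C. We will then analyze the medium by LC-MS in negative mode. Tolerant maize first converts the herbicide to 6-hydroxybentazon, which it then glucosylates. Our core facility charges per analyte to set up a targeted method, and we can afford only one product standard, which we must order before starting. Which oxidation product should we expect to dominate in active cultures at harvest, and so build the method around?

My starting candidate is 6-hydroxybentazon, but would a yeast culture accumulate the same product that maize makes first?

Could the enzymes favor the 8-position instead? That isomer is chemically plausible, and sequence changes can shift where a P450 attacks. However, the site of attack is set mainly by the enzyme's active site, and these variants come from a plant whose tolerance runs through 6-hydroxylation. WAT11 supplies an Arabidopsis reductase, which I would expect to affect turnover much more than position.

Would the product disappear into a glucoside, as it does in maize? That step needs a suitable glucosyltransferase, and only the P450 is being transferred. Baker's yeast has little comparable activity toward foreign phenols, so I expect the product to stay mostly unconjugated.

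Could 24 hours allow a second oxidation? Without glucosylation, the phenol does remain available, so I can't exclude that. But it is more polar than bentazon, can disperse into the medium, and must compete with remaining parent for the enzyme. Nothing stated suggests a second reaction fast enough to make another product dominant.

Might I miss it by sampling only the medium? Some could stay in the cells, but this is a small weak acid, and the medium greatly exceeds the cell volume. It also retains bentazon's acidic nitrogen, so negative mode suits it.

What would I order, then? I would buy 6-hydroxybentazon and build the method around it. Deprotonated bentazon has a nominal m/z of 239, so adding one oxygen gives 239 + 16 = 255, with the standard establishing retention time and fragmentation. I am quite confident that it will be the dominant oxidation product in active cultures, though less sure that activity will divide neatly between the tolerant and sensitive lines.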